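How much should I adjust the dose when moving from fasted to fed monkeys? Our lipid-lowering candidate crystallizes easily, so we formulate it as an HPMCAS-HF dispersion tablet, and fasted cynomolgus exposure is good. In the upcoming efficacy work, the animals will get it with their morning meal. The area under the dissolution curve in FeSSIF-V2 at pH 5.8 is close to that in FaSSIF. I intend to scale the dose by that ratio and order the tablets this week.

That ratio cannot support a fed dose. It samples one favorable point in an intestine thought to run between pH 5 and 6 after feeding. In the more acidic part, HPMCAS-HF remains largely undissolved, and drug held in the damp polymer can turn crystalline. Your animals could be underdosed, making an active compound look ineffective.

Before ordering, make otherwise identical FeSSIF-V2 at pH 5.0, 5.5, 5.8 and 6.0. Measure crystalline solubility (Cs) in each, then test dispersion and crystalline tablets in triplicate at a load of at least 2 × Cs, using 75 rpm for five hours. Plot concentration divided by Cs, and take diffraction patterns of the solids.

Values above 1 throughout make your fasted dose a more defensible starting point. Values stuck around or under 1 at 5.0–5.5, with a pH-insensitive control, warn of reduced and much later exposure, especially if crystals appear.

Don't turn those numbers into another scaling factor, because the test has too little validation for that. Set the dose from a fed/fasted pilot with both tablets, sampled overnight and out to 48 hours.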